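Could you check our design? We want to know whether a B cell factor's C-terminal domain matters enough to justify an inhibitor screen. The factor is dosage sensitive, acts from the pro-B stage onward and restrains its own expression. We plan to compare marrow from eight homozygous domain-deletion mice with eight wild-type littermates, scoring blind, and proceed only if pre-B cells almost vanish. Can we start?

Your decision rests on the size of an effect, yet the change you're making could also increase the amount of the thing you're testing. Oversupply often flattens real differences. In brain organoids, prolonged production of the messenger cAMP alters cell fate even from the supposed control compartment, possibly because it overwhelms the separation between compartments.

Your homozygotes could have two or three times the normal protein, probably through loss of self-restraint. That much weakened factor may sustain a remnant of pre-B cells, so you could see a clear defect and still reject an important domain.

Add a null allele before you start. Mate deletion heterozygotes to null heterozygotes for deletion-over-null pups, while continuing your homozygote cross. Quantify the factor by intracellular flow cytometry in stage-matched cells, using an antibody that binds outside the deletion. Count pre-B cells in both mutants, with null heterozygotes as a dosage control, and apply your threshold to the mutant whose protein is closest to normal.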